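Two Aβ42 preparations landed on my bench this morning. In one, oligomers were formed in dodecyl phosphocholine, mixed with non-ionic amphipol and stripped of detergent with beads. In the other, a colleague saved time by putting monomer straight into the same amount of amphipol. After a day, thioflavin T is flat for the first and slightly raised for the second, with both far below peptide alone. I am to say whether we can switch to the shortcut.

Thioflavin signal reflects both how much fibril exists and how easily dye gets to it. My two low readings could therefore hide opposite outcomes. Trapping ready-made oligomers can keep fibrils away, whereas giving the polymer monomer can leave them about as plentiful as in the control. Polymer stuck along their grooves might explain the weak signal. That is only a hypothesis, and the support is qualitative, so I need to look.

I will make negative-stain grids of both preparations and the control at the same age, using roughly 15 μM peptide, a one-minute adsorption on glow-discharged carbon and 0.75% uranyl formate. Under the electron microscope I will survey several fields for fibrils and attached particles. Amphipol alone gets a grid too, since empty particles and oligomers can both appear as 5 nm spheres.

If the shortcut is full of fibrils, we keep the longer route. If it has none, I still want size exclusion chromatography and limited proteolysis before calling the products equivalent.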